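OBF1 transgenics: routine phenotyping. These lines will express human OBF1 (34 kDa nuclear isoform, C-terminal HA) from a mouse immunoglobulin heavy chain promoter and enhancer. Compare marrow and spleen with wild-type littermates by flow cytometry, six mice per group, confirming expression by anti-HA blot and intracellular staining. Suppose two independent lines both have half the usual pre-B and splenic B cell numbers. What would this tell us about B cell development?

The same deficit in two independent lines makes an insertion-site effect very unlikely, and littermates control for background and housing. A twofold difference should be readily measurable with six mice per group. Since pre-B cells are already reduced, the defect begins in the marrow at or before that stage. The matching splenic reduction could simply follow from lower output.

OBF1's activation domain is C-terminal, so could the HA tag have disabled it? HA is only nine residues and is usually tolerated. More tellingly, an inert protein should leave B cell numbers normal. A disabled protein that still bound Oct1 and Oct2 might compete with endogenous OBF1, but that should resemble OBF1 deficiency, which largely spares pre-B numbers and mainly affects later maturation and germinal centres. Neither form of tag interference readily explains losing half the pre-B compartment, so excess active protein remains the sensible reading. The blot and intracellular staining will confirm its size and expression in the B lineage.

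The result would show that enforced expression of nuclear OBF1 impairs early B cell development, at or before the pre-B stage, with a corresponding halving of splenic B cells. Normal B cell production therefore appears to depend on keeping OBF1 levels restrained in early precursors.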